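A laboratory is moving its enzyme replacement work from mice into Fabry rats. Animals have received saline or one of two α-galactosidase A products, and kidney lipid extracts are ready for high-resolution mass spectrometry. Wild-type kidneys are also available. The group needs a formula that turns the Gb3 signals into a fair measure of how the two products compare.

Begin with what contributes to the signal. Gb3 is a mixture, so write its total as N + H, where N has no extra ceramide hydroxyl and H has one or two. In Fabry mouse kidney, enzyme lowers N while H hardly moves.

If two products leave fractions a and b of N, their totals stand in the ratio (aN + H)/(bN + H). The larger H is, the closer this comes to one. Dropping H leaves aN/bN = a/b, which is the comparison you want.

This reasoning requires a resistant H, and the limited mouse evidence cannot guarantee that in rats. Test it as follows.

1. Measure all three classes across roughly C16 to C26, assigning them by structure. Each extra hydroxyl adds 15.9949 Da.
2. Normalize to internal standard and protein, then sum each class per rat.
3. Report 100 × treated/saline for every class and the total.

If the hydroxylated classes stay near 100%, estimate a/b as the ratio of geometric means of non-hydroxylated Gb3, with a confidence interval. If they are negligible or fall in step with the rest, the total will serve.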